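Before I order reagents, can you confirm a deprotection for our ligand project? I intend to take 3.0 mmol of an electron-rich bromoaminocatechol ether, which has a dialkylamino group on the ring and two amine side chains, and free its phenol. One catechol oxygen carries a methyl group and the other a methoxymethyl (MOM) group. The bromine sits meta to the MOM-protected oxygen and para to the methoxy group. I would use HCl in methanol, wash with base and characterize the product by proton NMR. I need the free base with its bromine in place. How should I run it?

Use HCl in methanol, followed by your basic workup. With this isomer, that gives the bromophenol in nearly quantitative yield.

The compound that needs different treatment is its isomer, with bromine para to the protected hydroxyl and ortho to the dialkylamino group. There, methanolic HCl replaces some bromine with hydrogen and some with chlorine, and the chloride is easy to miss because its aromatic NMR splitting matches the bromide's. That substrate is deprotected with HBr made from acetyl bromide in methanol. Your bromine is meta to the emerging hydroxyl and para to methoxy, which is the arrangement in which HCl works. Position is probably what makes the difference, but the good outcome for your isomer holds whatever the explanation.

1. Dissolve the 3.0 mmol in methanol in a fume hood. About 30 mL is a reasonable volume to start with.
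2. Cool the flask and slowly add methanolic HCl in the excess you normally use for MOM ethers. Allow for the amines, which take up acid as they are protonated.
3. Let the solution reach room temperature and stir until the starting material is gone. Neutralize samples before running thin-layer chromatography, since amine salts tend to stay on the baseline.
4. Remove the methanol and excess acid under vacuum.
5. Add aqueous sodium bicarbonate gradually, allowing for foaming, until the mixture is mildly basic. Avoid a large excess of hydroxide, which can hold a phenol in the water as its anion.
6. Extract several times with dichloromethane, dry the combined extracts over sodium sulfate, filter and evaporate.
7. Record your proton NMR spectrum, confirm that the MOM signals have disappeared, and calculate the yield as the free base.

Order the methanolic HCl and run the full batch.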